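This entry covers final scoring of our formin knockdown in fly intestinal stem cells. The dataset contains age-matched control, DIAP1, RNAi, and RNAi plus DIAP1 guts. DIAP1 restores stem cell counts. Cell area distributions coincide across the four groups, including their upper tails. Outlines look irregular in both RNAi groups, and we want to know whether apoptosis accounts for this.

1. Keep cells of all sizes. Size matching matters when DIAP1 or knockdown enlarges cells, because larger cells tend to be more convoluted. Here the areas agree, so size cannot explain a shape difference.
2. Calculate form factor, 4π × area/perimeter², together with aspect ratio to distinguish elongation.
3. Compare gut medians by Mann–Whitney tests, because cells within a gut are not independent.
4. Read the results directly. If RNAi plus DIAP1 resembles RNAi and is more irregular than DIAP1 alone, apoptosis is unlikely to be the main cause.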